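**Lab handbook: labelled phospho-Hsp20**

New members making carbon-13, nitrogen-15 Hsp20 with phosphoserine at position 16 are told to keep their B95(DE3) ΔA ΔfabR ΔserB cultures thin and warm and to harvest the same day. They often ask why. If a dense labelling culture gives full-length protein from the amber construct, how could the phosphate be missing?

High-density labelling in this strain yields full-length reporter that mostly lacks phosphate, but the cause is unsettled. Either near-cognate tRNAs, unopposed by release factor 1, insert ordinary amino acids, or phosphatases strip correctly inserted phosphoserine. These steps suit both explanations.

1. Grow at 37°C in complete labelled medium and induce near OD600 0.8, because low-density, warm expression gives roughly 80–90% phosphorylation or better.
2. Harvest about 4 hours later, to limit exposure to phosphatases.
3. Run a Phos-tag gel, because yield hides the failure. Expect nearly all the protein to shift, and keep that batch.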